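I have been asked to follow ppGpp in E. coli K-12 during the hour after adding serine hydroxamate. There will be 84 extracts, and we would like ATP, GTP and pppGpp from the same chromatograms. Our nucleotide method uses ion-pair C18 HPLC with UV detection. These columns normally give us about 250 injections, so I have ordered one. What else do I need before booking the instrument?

I need EDTA, because that lifetime says little about ppGpp. Its peak can split into sharp and flat components within 30–50 injections, probably as divalent metals accumulate and bind its phosphates. Integrating only the sharp part would make my later samples read low, and solvents remove metals poorly.

After confirming that the column tolerates pH 8, I will pause every 20–25 injections. For our 150 × 4.6 mm column, I will run 20 mL of 5% acetonitrile, 25 mL of 50 mM EDTA at pH 8.0, and promptly another 30 mL of 5% acetonitrile to prevent precipitation. Then come the usual organic wash and ion-pair reloading until retention settles. The interval and volumes are only starting points, so I will compare a ppGpp standard's area, width and symmetry with their initial values every tenth injection.

Even a clean column may hide pppGpp and my time-zero ppGpp. I will first try extracts spiked at the expected levels. If those fail, both compounds get a separate strong anion-exchange run, while ATP and GTP stay on C18.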